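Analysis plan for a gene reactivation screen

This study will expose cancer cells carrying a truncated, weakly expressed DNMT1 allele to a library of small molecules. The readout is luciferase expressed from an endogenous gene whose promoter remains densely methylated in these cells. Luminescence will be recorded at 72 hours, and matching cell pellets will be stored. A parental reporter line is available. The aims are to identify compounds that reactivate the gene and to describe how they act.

Expression and methylation will be separate endpoints. Luminescence cannot identify a demethylating agent here, because EZH2, EED and class I HDAC inhibitors may induce a still-methylated reporter by an order of magnitude or more. Weakened scaffolding by DNMT1 is the proposed cause.

**Calibration.** Since support for this behaviour is limited to one allele and cell background, both lines will first receive dose series of decitabine, tazemetostat (including 1 µM) and mocetinostat (including 300 nM). Fold induction will equal treated signal divided by vehicle signal within each line. We expect decitabine to induce most, and parental responses to be much smaller.

**Classification.** No hit will be called hypomethylating unless promoter bisulfite sequencing shows methylation loss relative to vehicle. Hits with unchanged methylation will be provisionally classed as acting through chromatin.

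**Confirmation.** That class will undergo qPCR of several methylated genes and promoter ChIP for H3K27me3 and H3K27ac in both lines. If hits are numerous, a UHRF1-hypomorphic reporter, which should respond less to histone-directed drugs, will help prioritize likely demethylating compounds for sequencing.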